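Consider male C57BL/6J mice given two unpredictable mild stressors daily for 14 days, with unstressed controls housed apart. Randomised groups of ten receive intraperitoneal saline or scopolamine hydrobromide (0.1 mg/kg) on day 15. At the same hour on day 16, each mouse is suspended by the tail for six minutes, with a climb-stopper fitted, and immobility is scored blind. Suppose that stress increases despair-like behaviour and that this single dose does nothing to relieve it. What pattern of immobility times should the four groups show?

Let's start with what the stopwatch measures, which is the time a suspended mouse spends not struggling. We interpret that as despair-like behaviour, but anything that changes general movement can change it too.

Scopolamine is an obvious candidate, because muscarinic blockade can make mice hyperactive. If that were happening during the test, we could see less immobility without any relief of the stress effect. However, 0.1 mg/kg is a low dose, its motor effects last a few hours at most, and we test 24 hours later. Even allowing a generous half-life of roughly two hours, we have twelve half-lives, leaving less than a thousandth of the drug. Stimulation would have to outlast the exposure many times over to matter, so we can set it aside. The brief stress of injection is also a day old and is shared by the saline groups.

Could anything hide the stress effect? C57BL/6J mice tend to climb their tails, which would replace hanging with activity, but the climb-stopper prevents that. The strain is also fairly immobile at baseline, so we should consider a ceiling. Controls might spend roughly 150 to 220 of the 360 seconds immobile, which leaves room for an increase of several tens of seconds. They would need to be near the maximum to conceal it.

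With an ineffective dose, we should therefore see two pairs. The unstressed saline and unstressed scopolamine groups should have similar, lower immobility times, while the stressed saline and stressed scopolamine groups should have similar, higher times. Purely for illustration, that might be about 170 seconds in both unstressed groups and 220 seconds in both stressed groups. We expect a main effect of stress, with no appreciable drug effect and no interaction between stress and drug.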